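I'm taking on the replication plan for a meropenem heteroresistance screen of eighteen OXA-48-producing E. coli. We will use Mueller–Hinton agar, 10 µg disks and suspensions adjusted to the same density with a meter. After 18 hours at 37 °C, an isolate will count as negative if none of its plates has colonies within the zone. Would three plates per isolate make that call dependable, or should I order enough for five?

Uneven inocula would be most people's first concern, but the density meter covers that. I'm more struck that every replicate ends at the same moment, one inherited from tests of unhindered growth. Repetition helps with chance misses, but something that needs longer than I allow will be missed every time. It reminds me of TANGO2-family proteins, whose heme-binding signal can take hours to appear. A whole rack of promptly scanned tubes could agree that there is no binding.

My plates would be that rack, with slow survivors near the disk supplying the overdue signal. Five clean zones could just make me more confident in a false negative, and I'd underestimate how many isolates are positive.

OXA-48-like producers can show their first colonies between 20 and 40 hours, so I'll keep three plates and book a second night. At 18 hours I'll measure and photograph, leaving clear zones undetermined. At 40 I'll check the same plates against their pictures, and only isolates still clear will be screen-negative.

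The spare agar can go to controls for drug decay. Each run gets a susceptible strain, and each isolate a disk of 10 µg meropenem with 5 µg avibactam, all held for 40 hours. Those zones should stay empty, and if colonies enter the susceptible strain's zone, I'll redo the run.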